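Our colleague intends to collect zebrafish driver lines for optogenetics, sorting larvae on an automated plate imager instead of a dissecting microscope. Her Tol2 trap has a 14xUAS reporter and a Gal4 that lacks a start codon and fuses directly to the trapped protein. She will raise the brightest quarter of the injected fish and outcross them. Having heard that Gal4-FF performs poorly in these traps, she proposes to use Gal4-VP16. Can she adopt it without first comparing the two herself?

Yes, she can. In this design, Gal4-FF gives dimmer injected embryos and at most about a third as many lines, so a small screen can come up empty. Gal4-VP16 gives roughly one line for every seven preselected founders. A side-by-side injection is needed only if she wants the weaker activator. Although overexpressed Gal4-VP16 is toxic, intensely fluorescent trap lines can have outwardly normal larvae. Subtler harm remains possible, so her eventual behavioral experiments should include noncarrier siblings. The plan is sound, and she should start injecting the Gal4-VP16 vector.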